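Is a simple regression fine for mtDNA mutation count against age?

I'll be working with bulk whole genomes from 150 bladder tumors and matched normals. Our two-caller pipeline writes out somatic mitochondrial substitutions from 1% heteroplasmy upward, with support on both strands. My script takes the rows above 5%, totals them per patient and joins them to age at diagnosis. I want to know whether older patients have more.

Most people would start with a Poisson or negative binomial regression of count on age, and that is right here. Tumor mtDNA totals can be suspect when they include calls down at 1%, where an excess of T>G substitutions can get through the usual filters. Your pipeline writes those calls out, but your script counts only the ones above 5%, so they never reach the model. Keep patients with zero mutations in the table, fit the regression, and report how the number of mutations above 5% heteroplasmy changes with age.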